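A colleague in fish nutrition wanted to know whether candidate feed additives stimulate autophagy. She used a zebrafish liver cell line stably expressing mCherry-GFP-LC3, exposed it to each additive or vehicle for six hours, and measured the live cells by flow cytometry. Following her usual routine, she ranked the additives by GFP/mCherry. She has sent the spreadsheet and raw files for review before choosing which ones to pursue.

The ranking should wait until GFP and mCherry have been scored separately. Lysosomes first quench GFP and then degrade mCherry, so both can decline by similar amounts within six hours. An active additive may therefore barely move the ratio. Experience is mixed across laboratories, and fish cells may behave differently, so she should first compare raw mCherry with vehicle. If it is stable under all her treatments, per-cell ratios remain useful. Otherwise, she should proceed as follows.

1. Make a matching line expressing mCherry-GFP without LC3 and give it every treatment. Nonspecific shifts of several percent matter when real effects are modest.
2. Run a starvation time course and pick an early point when both signals have fallen beyond replicate noise, starting around six hours.
3. For each line and colour, calculate F = treated well median / same-plate vehicle median.
4. Correct each colour using R = F(LC3 line) / F(control line).
5. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). Positive values mean activation, and negative values mean inhibition.
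6. Plot one score against the other, with thresholds drawn from vehicle variation in at least three independent experiments.
7. Choose candidates by GFP loss. Accompanying mCherry loss supports complete flux, while its absence suggests slow or limiting degradation.
8. Retest over a dose range, because the best dose for formation may do nothing for degradation.

To validate the scores, she should confirm that bafilomycin A1 largely prevents both losses and that brief proteasome inhibition does not. GFP-Rab7 turnover and LysoTracker staining, in separate cells, can identify doses that spare general endolysosomal activity. Hits need LC3 immunoblots with and without bafilomycin, plus testing in fed and starved cells against their own controls, since effects can reverse. Cytometry samples must stay alive, because fixation removes the lysosomal pH gradient.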